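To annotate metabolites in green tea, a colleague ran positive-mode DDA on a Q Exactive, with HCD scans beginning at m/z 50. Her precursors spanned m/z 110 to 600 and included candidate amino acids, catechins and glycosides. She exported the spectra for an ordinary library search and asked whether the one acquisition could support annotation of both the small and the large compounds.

These spectra arise when isolated precursors break in the HCD cell and their fragments pass together into the Orbitrap. On a Fusion, ions beyond roughly five times the first mass can be poorly detected, which favors starting near 85 and collecting lighter fragments separately. Reports on that are mixed, so Fusion users should check a heavy standard at both starts.

Her instrument, however, is a Q Exactive, where starting at 50 works and retains useful small fragments. She should search the library as planned and inspect matches head-to-tail over their shared range.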